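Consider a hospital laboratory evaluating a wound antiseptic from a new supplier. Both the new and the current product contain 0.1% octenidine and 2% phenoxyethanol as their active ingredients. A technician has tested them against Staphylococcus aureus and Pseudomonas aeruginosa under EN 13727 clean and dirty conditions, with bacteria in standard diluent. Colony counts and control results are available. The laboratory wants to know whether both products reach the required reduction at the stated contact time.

Standard loads can mislead when a wound rinse relies on dilute hypochlorite or hypochlorous acid. Low albumin then overstates killing, probably because it lacks the chlorine-consuming peptides of exudate, while albumin with erythrocytes can understate it. Such rinses call for an inoculum in peptone broth together with low albumin.

Here the active ingredients are octenidine and phenoxyethanol. They act on microbial membranes and supply no reactive chlorine for peptides to consume. The standard loads are appropriate, and the existing counts can be analyzed as usual.

First confirm that the controls show acceptable survival under the test conditions and an effective, nontoxic neutralizer. Convert colony counts to viable cells per milliliter of test mixture, allowing for every dilution. Then calculate log reduction as log10(starting count) minus log10(surviving count), remembering that the starting count is one tenth of the inoculum concentration. Where survivors fall below the counting limit, report the reduction as greater than the calculable bound.

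Finally, compare each product with the required reduction for each organism and load. No additional load is needed to answer this question.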